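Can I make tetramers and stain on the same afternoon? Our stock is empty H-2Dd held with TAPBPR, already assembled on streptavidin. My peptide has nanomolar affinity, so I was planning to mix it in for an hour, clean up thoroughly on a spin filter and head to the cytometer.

Book the cytometer for tomorrow. Chaperoned H-2Dd takes up even nanomolar binders slowly, and after an hour it still carries TAPBPR that no amount of filtering will remove. You would need roughly 2.5 times as much reagent for half-maximal staining, though that estimate comes from just one peptide.

Add ten moles of peptide per mole of MHC monomer and leave it overnight at 4 °C. After washing, run SDS-PAGE next to a sample given no peptide. Stain once the TAPBPR band at 45–50 kDa is gone.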